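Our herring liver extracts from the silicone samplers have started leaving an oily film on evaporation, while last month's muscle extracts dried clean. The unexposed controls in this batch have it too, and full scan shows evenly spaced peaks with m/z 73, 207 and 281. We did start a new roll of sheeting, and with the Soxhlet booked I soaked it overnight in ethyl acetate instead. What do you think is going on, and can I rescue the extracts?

The film is almost certainly uncured silicone oligomers from the new roll. Those ions and the evenly spaced peaks are typical of siloxanes, and their presence in unexposed controls points away from liver fat. One overnight soak wasn't enough. To confirm, evaporate an extract of an unused piece beside a solvent-only blank.

The extracts are probably recoverable, but stop injecting them for now. Assuming you're after PCBs or similar compounds, exchange into methanol or acetonitrile and pass through C18, which retains much of the silicone, eluting with the same solvent. Try a spiked control first to establish the elution volume and recoveries. Gel permeation is a good alternative and also removes fat, although the smallest oligomers can follow your analytes. Don't rely on sulfuric acid. Afterwards, change the liner and trim the column if response or peak shape has suffered.

Clean the remaining sheeting by Soxhlet in ethyl acetate for about 100 hours. If it's still booked, shake with plenty of solvent, changed daily for around a week, until the dried weight is constant and a concentrated blank scans clean. Extracting exposed samplers with methanol also brings out less silicone.

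Finally, dry and reweigh the extracted samplers and use those masses in your calculations. Oligomer loss will have made this batch's weight gains unreliable as a measure of fat uptake.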